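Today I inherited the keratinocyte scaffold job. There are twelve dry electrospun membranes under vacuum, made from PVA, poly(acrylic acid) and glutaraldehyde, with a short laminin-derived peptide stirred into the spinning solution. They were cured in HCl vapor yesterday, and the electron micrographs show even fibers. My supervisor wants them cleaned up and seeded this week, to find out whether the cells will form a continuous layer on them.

The peptide was only stirred in, and these membranes have never been wet. That means I still get to choose the first liquid, which decides whether the peptide stays. Water or medium would draw it out over roughly a day, and I could expect clumping or detachment on fibers that still looked perfect.

I will therefore start with 12 hours in 1 M NaOH at room temperature, handling it as a corrosive. Only then will I rinse with medium until the pH matches fresh medium and stays there. Mounting, 12 hours of UV and 6 hours in medium at 37 °C come next. Each well of an eight-well plate will get 50,000 cells in 500 µL.

I need to spin peptide-free membranes and give them the same base soak, or I could credit the peptide with an alkali effect. After a few hours I will shake some wells at 50 rpm for 10 minutes and count attached and loose cells. I will watch the others for layers over two days. Nobody has shown retention for weeks, so longer cultures would need a check with labeled peptide.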